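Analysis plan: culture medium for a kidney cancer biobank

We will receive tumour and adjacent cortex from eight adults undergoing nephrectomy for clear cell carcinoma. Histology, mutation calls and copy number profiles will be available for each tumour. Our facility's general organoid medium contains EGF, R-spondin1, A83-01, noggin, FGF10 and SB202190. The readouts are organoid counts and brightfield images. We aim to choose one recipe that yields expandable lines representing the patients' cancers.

The deciding comparison will be how tumour and normal cells differ when each factor is removed. Maximising organoid yield could reward normal epithelium carried over in the specimen.

**Conditions.** Both tissues from every patient will be plated in complete medium and in versions lacking one factor each. The base will be Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine and 10 mM nicotinamide. Where present, EGF will be at 50 ng/mL and SB202190 at 10 µM. Each 40 µL dome will hold 20,000 cells in over 75% Matrigel. All arms will receive 10 µM Y-27632 from dissociation through day seven.

**Calculation.** On day fourteen, we will calculate this ratio separately for every sample and factor:

R = count without the factor / count in complete medium

**Decision.** Factors will stay if their removal clearly lowers tumour R. They will go if tumour R remains near one, with priority given to those whose removal lowers normal R. We will also score images, since losing SB202190 can make organoids cystic in a way that counts miss.

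**Expectation.** We expect to retain EGF and remove A83-01 and R-spondin1, which help normal kidney but are generally unnecessary for these tumours. Noggin and FGF10 will probably be dispensable too. Cultures for banking will start without those four in the meantime.

**Role of genotype.** Mutations will not determine the recipe. VHL loss induces EGFR ligands, yet most tumours still require added EGF. Likewise, unmutated Wnt and TGF-β pathways do not establish a need for R-spondin1 or A83-01.

**Validation.** We will test the omissions together over several passages to expose redundancy, then compare histology, mutations and copy number with the parent tissue. The degree of protection in mixed cultures is unknown, so we will follow 3p loss and any VHL mutation throughout. A declining mutant allele fraction will put a line on hold.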